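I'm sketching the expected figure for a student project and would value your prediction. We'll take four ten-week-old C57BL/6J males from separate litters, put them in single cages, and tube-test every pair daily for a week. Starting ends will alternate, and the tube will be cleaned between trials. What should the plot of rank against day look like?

Lingering scent is what most people ask about, and your cleaning covers that. My prediction turns on the competitors being unacquainted. A short test gives repeatable answers when it samples something already settled, but it probably does little of the settling. The familiar plots with flat lines come from cagemates. Yours may well show lines crossing right up to day seven, and your student could mistake the last day's order for a hierarchy.

For a better chance of flat lines, insert about six days of home-cage encounters before the tube. Each male should intrude once on each of the others, for 30 to 60 minutes under dim red light. Those who do most of the fleeing and fending relative to their opponents should end up low, while attacks and weight will tell you little.

Not every lab sees this pattern. Have your student compare the tube results with simulated coin tosses, and call the order stable only after four matching round robins.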